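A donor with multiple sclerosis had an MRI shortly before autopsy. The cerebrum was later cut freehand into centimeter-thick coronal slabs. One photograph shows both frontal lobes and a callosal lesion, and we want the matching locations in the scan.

Let the hemispheres move forward by different amounts, p and q, while the fissure changes width. Cutting at c exposes MRI depths c − p and c − q. No gently curved surface follows that jump, so register once per 3D hemisphere mask. Each side also bends, so finish by jointly optimizing sparse in-plane and through-plane displacements, allowing about 7 mm rather than 3 mm. Callosal continuity then calls for blending: T = wT_left + (1 − w)T_right, with w dropping smoothly from one to zero across the midline. The sliding is inferred, so test against independent landmarks.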